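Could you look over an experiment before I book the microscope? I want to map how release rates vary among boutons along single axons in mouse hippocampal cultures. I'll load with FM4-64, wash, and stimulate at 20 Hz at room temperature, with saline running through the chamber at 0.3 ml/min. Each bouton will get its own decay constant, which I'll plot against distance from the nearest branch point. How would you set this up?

Ordinarily you would trust the saline to remove released dye, but it may be too slow, distorting your map. Under your conditions, FM4-64 destains faster with 1 mM of the scavenger Captisol, matching the more readily cleared FM2-10. That rests on qualitative curve comparisons, and labs' results differ. So first interleave both dyes, each with and without Captisol flowing throughout destaining, and compare fractional loss per second. If all four agree, saline will do. If Captisol lifts FM4-64 to an unchanged FM2-10 rate, include it in every mapping run.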